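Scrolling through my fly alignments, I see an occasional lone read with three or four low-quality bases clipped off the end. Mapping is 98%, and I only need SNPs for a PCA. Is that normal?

Yes, that's completely normal. Base quality tends to drop at the ends of reads, and the aligner soft-clips a few bases when they don't match. The rest of the read is still used, so there's no need to trim or realign.

Go ahead and call your SNPs. For the PCA, keep good-quality biallelic sites with less than about 10% missing data and a minor allele frequency above roughly 5%, then prune for linkage disequilibrium. If these are Drosophila melanogaster, common inversions can drive a leading component, so check whether its loadings cluster on one chromosome arm before interpreting it as population structure.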